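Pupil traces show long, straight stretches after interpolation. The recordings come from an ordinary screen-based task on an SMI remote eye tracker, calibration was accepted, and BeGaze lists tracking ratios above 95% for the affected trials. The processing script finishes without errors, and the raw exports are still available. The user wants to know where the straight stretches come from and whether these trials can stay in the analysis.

Such stretches can arise when the tracker loses an eye and labels the whole gap a blink, apparently without any duration limit. Blink time does not lower SMI's ratio, and interpolation then bridges the hole.

In the analyzed eye's raw data, count positive diameters outside blinks and divide by the samples expected in the full trial. Judge trials on this coverage, and start by rejecting any with a blink beyond 5,000 ms. To confirm the cause, overlay blink labels on both eyes' traces. True blinks are brief and affect both eyes.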